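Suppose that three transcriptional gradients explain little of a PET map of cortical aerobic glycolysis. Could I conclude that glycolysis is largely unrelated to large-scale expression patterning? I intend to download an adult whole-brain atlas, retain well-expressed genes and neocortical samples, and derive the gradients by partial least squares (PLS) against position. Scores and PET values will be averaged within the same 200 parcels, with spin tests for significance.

Best answer: Most readers will worry that smooth maps give misleading significance, but your spin tests address that.

I would look at the filter applied before the gradients are estimated. A method that finds directions through covariance with position has less to go on once the most contrasting locations are gone. Differences between structures probably help to identify trends that continue faintly within each one. Your neocortex supplies the faint trends, and the discarded tissue supplies the contrasts. A weak fit could therefore reflect poorly identified axes, and you might dismiss a real relationship.

So that conclusion wouldn't follow. Gradients fitted to the whole brain can explain cortical glycolysis better than those fitted to cortex itself, although the evidence comes from a single atlas. Restore the subcortex, brainstem and cerebellum, and remove donor effects with all structures pooled. Choose the component count by cross-validating coordinate prediction, expecting about three, and refit on every sample. Only then take the cortical scores, interpolate them and regress glycolysis on them jointly. Report that R² beside the cortex-only value, with a bootstrap interval for the difference.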